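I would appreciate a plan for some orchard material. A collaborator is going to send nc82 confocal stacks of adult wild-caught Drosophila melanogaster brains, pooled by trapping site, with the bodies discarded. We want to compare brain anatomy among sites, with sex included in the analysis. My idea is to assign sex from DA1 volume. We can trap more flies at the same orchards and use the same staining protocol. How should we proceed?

DA1 alone would leave out the most telling anatomy. In laboratory stocks, the protocerebral arch, ring and lateral junction have a stronger statistical signal of male enlargement. Together with the pars intercerebralis, they allow someone who knows them to sex unregistered nc82 stacks with essentially 100% accuracy. Wild flies fall outside that established result, so use your extra trapping to see whether it holds for yours.

First, collect about 20 fresh flies of each sex across the orchards, plus several for practice. Sex them by external anatomy and keep them labelled. Stain and image them all exactly as your collaborator does.

Second, view the practice males and females side by side at equivalent depths. Follow the mushroom body peduncle and examine the ring of neuropil around it. Move above the central complex to the arch across the dorsal protocerebrum. Trace the arch outwards to its junction with the ring. Finish at the dorsal midline, with the pars intercerebralis. You are looking for fuller regions in males. In laboratory flies, the male-enlarged regions together are about 40% larger. Learn them by these landmarks, since they are not among the traditional compartments.

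Third, ask someone else to rename the test stacks. Record a sex for each from all four regions, giving the ring, arch and junction priority and consulting DA1 for support.

Fourth, open the key. Good agreement shows that you can sex this material. It does not tell you how much you gained over using DA1.

Finally, let that result settle the plan. With all or nearly all calls correct, score the collaborator's undamaged, evenly stained brains the same way and enter those calls in the analysis. With more errors, check your landmarks, specimen damage and staining, and base the site comparison on newly trapped flies sexed before dissection.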